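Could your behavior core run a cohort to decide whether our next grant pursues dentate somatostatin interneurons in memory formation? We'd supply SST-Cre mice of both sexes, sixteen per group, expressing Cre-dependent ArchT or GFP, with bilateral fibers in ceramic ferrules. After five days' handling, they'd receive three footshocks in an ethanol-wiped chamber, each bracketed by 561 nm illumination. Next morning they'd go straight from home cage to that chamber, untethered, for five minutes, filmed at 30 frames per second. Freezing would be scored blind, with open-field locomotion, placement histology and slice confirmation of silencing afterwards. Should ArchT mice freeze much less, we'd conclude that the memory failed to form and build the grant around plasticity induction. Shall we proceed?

Consider what the dentate gyrus experiences during training. The mouse explores with its somatostatin interneurons working, and a sparse set of granule cells represents the chamber. Then the light comes on, dendritic inhibition drops, and a larger or different set may become active just as the shock arrives. Plasticity could work perfectly well and attach fear to that altered pattern.

Next morning, inhibition is intact, so the chamber evokes the ordinary pattern, which may overlap poorly with the one paired with shock. The mouse freezes little. We would see the same result whether the memory never formed or formed but needs the silenced state for retrieval, and those readings lead to different grants.

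Other concerns are better covered. GFP mice share the visible light, tissue heating, ethanol odor and change from tethered to untethered, so those alone should not separate the groups. Open-field testing addresses lasting hyperactivity, while histology and slices check placement and silencing. Rebound firing at light offset is possible, but it would be another way of disturbing the training state. None of these controls asks whether a memory is present but inaccessible, because GFP mice never enter that state.

I would proceed with one addition: ArchT and GFP groups trained identically but tested tethered, with the training illumination pattern and no shocks, alongside the planned unlit groups. If light restores freezing in ArchT mice toward control levels, a memory probably formed, and a grant built on failed induction would be at risk. Results on such recovery are mixed across labs. If freezing stays low under both conditions while illuminated GFP mice freeze normally, impaired formation becomes more credible, though not proven, since silencing might itself disturb recall. I cannot predict which outcome we will get, but I am confident that the unlit test alone cannot distinguish them.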